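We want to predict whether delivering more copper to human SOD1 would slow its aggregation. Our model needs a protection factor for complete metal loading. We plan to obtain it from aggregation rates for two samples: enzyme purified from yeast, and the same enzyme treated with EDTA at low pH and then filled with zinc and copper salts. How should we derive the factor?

Reloading fills metal sites, but this treatment also removes most free cysteine labeling. Therefore:

Observed difference = metal effect + any preparation effect.

Metal content and activity cannot separate these terms, and neither measures thiols. Removing the metals again tests the second term.

Strip an aliquot, confirm metal loss, and compare maleimide-PEG labeling across all samples. Repeat the same aggregation assay with the original metal-free protein as a positive control. Restored aggregation implicates metals, though only in modified protein unless labeling recovers too. Use the factor for normal SOD1 only if both return.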